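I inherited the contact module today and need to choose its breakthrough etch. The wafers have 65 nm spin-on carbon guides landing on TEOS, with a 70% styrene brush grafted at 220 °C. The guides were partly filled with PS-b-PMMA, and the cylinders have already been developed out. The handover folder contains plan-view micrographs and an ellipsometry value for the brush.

These micrographs arise from contrast near the hole mouth, so a blind hole can look finished. Ellipsometry only gives me the brush. My carbon could be PS-wetting while the TEOS still favors PMMA, despite all that styrene. If so, the floor has pulled down its own PMMA, and the tethered PS sits between it and the cavity, possibly tens of nanometers deep.

I'll request cross-sectional TEM first. Then I'll divide the residue depth by the in-hole rate to time a directional oxygen breakthrough, allow overetch, and check my mask margin.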